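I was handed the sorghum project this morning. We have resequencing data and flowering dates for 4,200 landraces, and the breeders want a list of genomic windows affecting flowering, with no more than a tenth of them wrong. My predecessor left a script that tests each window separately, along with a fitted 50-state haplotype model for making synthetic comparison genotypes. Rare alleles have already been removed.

The natural first move is to draw hidden Markov model knockoffs from that fit and trust the 10% target. But with marginal p-values, these controls can admit too many false windows, even among common alleles. Probably a null window borrows more signal from causal neighbors than its knockoff does.

I will use sequential regression instead. After clustering tightly linked variants, I will regress each dosage in turn on correlated neighbors outside its cluster and their existing knockoffs, then add permuted residuals to the fit, building five sets jointly.

Every real and knockoff window gets the same ancestry-adjusted −log10(p). Its margin is the top score minus the median of the others. With R real and K knockoff winners at or above a margin cutoff, I will keep real winners at the lowest cutoff giving (1 + K)/(5 × max(1, R)) ≤ 0.10.

I still need to validate generator and score together. I will simulate hundreds of traits on our genotypes and average the share of selections lacking a causal variant, scoring empty lists as zero. Only then can I quote 10%.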